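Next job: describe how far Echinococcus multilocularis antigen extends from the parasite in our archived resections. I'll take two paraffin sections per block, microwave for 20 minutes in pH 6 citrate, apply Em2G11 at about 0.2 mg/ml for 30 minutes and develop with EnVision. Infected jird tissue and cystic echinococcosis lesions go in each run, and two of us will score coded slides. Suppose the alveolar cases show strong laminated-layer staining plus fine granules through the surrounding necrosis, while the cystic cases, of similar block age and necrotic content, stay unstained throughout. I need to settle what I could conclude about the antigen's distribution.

I could conclude that the Em2 antigen is concentrated in the laminated layer and also extends beyond it, as fine particles in the surrounding necrosis. That pattern is consistent with material shed or broken off from the parasite.

Necrotic tissue can hold antibody or detection reagent nonspecifically, so could the granules be background? If they were, the cystic lesions should show them too, since they have similar necrotic content and block age and pass through the same retrieval, antibody and detection steps. They are blank throughout, which makes sticky debris or residual peroxidase a very unlikely explanation. The jird tissue checks that each run worked, and coded scoring keeps our expectations out of the comparison.

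I'll therefore score the granules as parasite antigen and record, for each block, their distance from the nearest visible laminated layer and whether they reach the edge of the necrosis. The distances will describe detectable antigen within the plane of section, and I'll report its extent separately from that of the parasite itself.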